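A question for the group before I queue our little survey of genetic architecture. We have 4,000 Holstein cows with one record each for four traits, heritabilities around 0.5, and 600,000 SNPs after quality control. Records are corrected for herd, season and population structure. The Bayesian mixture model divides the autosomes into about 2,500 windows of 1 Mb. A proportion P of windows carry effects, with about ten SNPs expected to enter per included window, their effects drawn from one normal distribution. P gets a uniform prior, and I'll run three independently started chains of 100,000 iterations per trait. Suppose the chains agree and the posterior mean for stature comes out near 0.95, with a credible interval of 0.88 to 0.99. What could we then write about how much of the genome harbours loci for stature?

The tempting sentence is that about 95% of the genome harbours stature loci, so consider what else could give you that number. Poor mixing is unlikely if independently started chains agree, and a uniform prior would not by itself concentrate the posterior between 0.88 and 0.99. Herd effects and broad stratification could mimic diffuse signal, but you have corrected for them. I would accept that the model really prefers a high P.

That preference tells you about stature only if the model would prefer a low P for a trait with fewer loci, and nothing in your plan tests this. Agreeing chains and a narrow interval both take the model for granted. There is room for doubt, because long Holstein haplotypes let empty windows track their neighbours, and 600,000 SNPs offer many chance matches to 4,000 records.

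Whether the resulting error is slight or ruinous cannot be worked out from the design. Limited experimental evidence suggests that it can be ruinous: with markers so far in excess of records, the estimate can approach one when only about a tenth of the windows contain loci. Noise fitting is the suspected cause, so even a sentence about widespread marker signal with a linkage caveat could mislead.

I would write no conclusion from that result yet. Estimate P on about 50,000 evenly spaced SNPs, with the same windows and single effect distribution, a setting in which recovery tends to be much better. Since that is not assured for your cows, simulate a few traits on their genotypes, with heritability 0.5 and loci in 250 of the 2,500 windows, and analyse them in the same way. Report the thinned estimate for stature, as conditional on the model, only if those come back near 0.1.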